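When does a control hide the thing being measured?

Malaria parasites can be engineered to lose a transport protein when a drug is withdrawn. Those kept on the drug may already transport poorly, possibly because expression is never fully restored. Comparing the two cultures then makes the protein seem unimportant.

In light-driven disinfection, uncoated rough plastic removes bacteria from water, probably by adhesion, while the coated plastic removes few in darkness. Deducting the uncoated loss undervalues the coating. Both references have already moved in the direction that the treatment should go.

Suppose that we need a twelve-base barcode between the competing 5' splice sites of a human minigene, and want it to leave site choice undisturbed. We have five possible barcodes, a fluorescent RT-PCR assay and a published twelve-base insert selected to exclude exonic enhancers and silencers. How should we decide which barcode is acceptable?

Acceptance means matching a reference, so that reference has the same responsibility as the drug-fed parasites or bare plastic. The published insert may contain an intronic element that suppresses the intron-proximal site. If so, an equally suppressive barcode would pass and a harmless one would fail. Parasites can be checked against their parent, but our insert-free parent has different spacing, so we also need length-matched references.

1. Screen barcodes, controls and cloning junctions against conserved intronic motifs as well as exonic signals.
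2. Transfect six to nine unrelated twelve-base controls in triplicate, alongside the barcodes and parent. Some controls shift splicing without a known motif.
3. Calculate distal / (distal + proximal). Exclude and record controls that both match a motif and shift as predicted, keeping unexplained outliers visible.
4. Choose a barcode close to the remaining controls' average, and confirm that it is acceptably close to the parent.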